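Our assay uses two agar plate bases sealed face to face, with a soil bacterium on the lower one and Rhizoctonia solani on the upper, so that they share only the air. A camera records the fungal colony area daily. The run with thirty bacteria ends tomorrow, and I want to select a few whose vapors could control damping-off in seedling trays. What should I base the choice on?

Base it on survival as well as area, because your camera cannot tell arrested hyphae from dead ones. Tomorrow, place an equal fungal plug from every assembly on new agar in clean air. After unexposed controls have grown out well, express each plug's outgrowth as a percentage of theirs. No outgrowth suggests a lethal effect, even from a large colony. Repeat with another Rhizoctonia strain, which may survive what kills this one, and a non-antagonistic bacterium to measure background inhibition. Try both killers and strong inhibitors on seedlings, since either might protect better.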